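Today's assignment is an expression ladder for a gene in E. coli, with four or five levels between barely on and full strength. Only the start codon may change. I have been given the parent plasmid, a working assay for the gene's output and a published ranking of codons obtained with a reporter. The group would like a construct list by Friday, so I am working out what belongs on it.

My first instinct is to copy five evenly spaced entries from the ranking. But that assumes a codon keeps its strength when the gene behind it changes, and it may be off severalfold in either direction. Rungs could merge or swap, even among the familiar starts. Copying the reporter's promoter and leader would not protect me.

So Friday's list is really one pool: our gene with all three start bases randomized. I need to scan the next few codons for a backup start, verify the pool's base balance by sequencing, and assay colonies next to the parent. With 100 colonies, I have a 79% chance of meeting any particular codon, and about 99% for a rung that three codons could fill. I will choose rungs by measured output, then sequence and remake them, checking protein before I label any as reduced.

What if the assay is too expensive? Then I will build the normal start plus its nine single-base changes and rank those ten here. Whether the full pool beats that smaller set is untested, so I will look for gaps in the ladder.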